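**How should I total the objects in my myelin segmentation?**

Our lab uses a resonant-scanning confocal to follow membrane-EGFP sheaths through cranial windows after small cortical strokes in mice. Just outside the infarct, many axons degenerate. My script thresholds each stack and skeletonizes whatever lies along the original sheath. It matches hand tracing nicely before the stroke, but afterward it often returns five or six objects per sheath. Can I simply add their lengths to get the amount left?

That sum will probably overstate the loss. Once the axon dies, a sheath can persist as bright chunks strung together by very dim membrane. Confocal imaging can miss those strands, and no script can measure signal that was never recorded. Your validation only covered bright, healthy sheaths.

Collect the series, baseline included, on a two-photon microscope at 920 nm. Choose power, averaging, and threshold using sheaths that have already lost their axons. Wherever the script splits a sheath, turn up the contrast and step through single slices. Include any faint connection in the length, and remove only shortened tips and blank stretches beyond roughly 1.5 µm, which is just a convention. Then compute 100 × current length / baseline length.

The evidence here is only qualitative, and two-photon imaging may miss some membrane too. To check your rig, scan the same damaged and healthy sheaths with both modes in one sitting. A confocal deficit found only in damaged sheaths estimates your bias. Meanwhile, label your current totals as likely lower bounds.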